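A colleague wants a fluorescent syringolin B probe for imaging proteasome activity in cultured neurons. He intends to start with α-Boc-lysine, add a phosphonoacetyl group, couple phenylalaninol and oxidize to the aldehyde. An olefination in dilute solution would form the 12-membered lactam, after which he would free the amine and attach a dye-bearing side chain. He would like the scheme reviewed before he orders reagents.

Late dye attachment is sensible, but this precursor would lose most of his material at ring closure. The main repair is a temporary 2,4-dimethoxybenzyl (Dmb) group on the lysine ε-nitrogen. Cbz-protected precursors of this ring close in roughly 80–90% yield with it and 20–60% without it. With phenylalaninol, the gain can be about fourfold.

He must not move the group to the other amide for convenience. Beside the aldehyde, Dmb is known to block closure of one phenylalaninol-derived precursor, leaving the aldehyde unconsumed. Shielding of the aldehyde is a possible explanation, but the cause has not been established.

These conditions work, although better ones may exist.

1. Begin with α-Cbz-lysine, because Boc cuts the cyclization yield by about half.
2. Stir it overnight at 40 °C in methanol with 2,4-dimethoxybenzaldehyde (1.2–1.3 equivalents), acetic acid (1.1 equivalents) and NaBH₃CN. Choose the amount of reductant on a small portion first.
3. Acylate the resulting secondary amine with diethylphosphonoacetyl imidazolide (2 equivalents) and Na₂CO₃ (1 equivalent) in aqueous dioxane.
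4. Couple the acid to phenylalaninol (1.2 equivalents) using PyAOP (1.2 equivalents) and diisopropylethylamine (2.4 equivalents) in dichloromethane.
5. Oxidize with Dess-Martin periodinane (1.2 equivalents) in dichloromethane for 90 minutes. Wash with thiosulfate/bicarbonate and dry.
6. Feed the crude aldehyde over 2 hours into Zn(OTf)₂ (2.2 equivalents), TMEDA (1.2 equivalents) and triethylamine (4 equivalents) in THF, to a final concentration of about 5 mM. Leave it stirring overnight at room temperature.
7. Cleave Dmb and Cbz in 9:1 TFA/thioanisole at 50 °C for 4 hours.
8. Attach the fluorescent side chain last, so that it never meets the warm acid.

Since Dmb leaves during a deprotection he needs anyway, the change adds only one reaction. He should order α-Cbz-lysine and the benzaldehyde, and alkylate the ε-amine first.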